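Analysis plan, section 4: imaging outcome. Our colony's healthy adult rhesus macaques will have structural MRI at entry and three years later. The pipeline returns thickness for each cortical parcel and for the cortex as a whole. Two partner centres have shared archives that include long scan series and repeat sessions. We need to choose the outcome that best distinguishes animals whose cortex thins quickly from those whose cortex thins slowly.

Mean thickness will compete on equal terms with the parcels. Averaging lowers error, but it also lowers the variance of true slopes. In healthy adult humans these reductions roughly cancel, leaving the mean near or slightly above the median region. That may not hold in macaques, so we will measure both components.

All scans will be processed longitudinally. Slope variance, S, will come from animals with at least four scans over more than four years, using individual slopes in percent per year after removing nonlinear age, sex and scanner effects. Error variance, E, will be half the variance of percentage differences between rescans days to weeks apart. Same-session pairs can share errors and will be excluded.

Reliability is S/(S + E/T), where T sums the squared deviations of scan times from their mean and here equals 4.5. Because ranks transfer poorly, we will recalculate them using each centre's S and E. If all candidates are weak, we will seek a six-year interval, which quadruples T.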